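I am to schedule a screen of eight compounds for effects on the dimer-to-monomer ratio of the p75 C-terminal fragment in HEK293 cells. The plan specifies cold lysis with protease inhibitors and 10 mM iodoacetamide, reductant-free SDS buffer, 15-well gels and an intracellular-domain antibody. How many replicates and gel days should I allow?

Disulfides forming after lysis would be the usual concern, but the iodoacetamide is there to limit those.

What bothers me more is that protecting one bond means leaving the whole sample incompletely dissociated. Protein that remains in large clumps never reaches its proper band, and replication cannot average away a loss that keeps going in one direction. This fragment can smear and lose monomer without reductant, probably by aggregating, and I can't assume that blocked thiols prevent it. My denominator could be too small by an unknown amount, and a compound that merely changed the smearing might score as a hit.

So the buffer has to be settled before the replicate count. The Cys257-linked transmembrane dimer survives 1% β-mercaptoethanol, about 140 mM, which is enough to clear the smear. Since that is one laboratory's value, day one goes to a single lysate at 0%, 1% and the standard 5%, with empty lanes between them. I'll go lower if the dimer vanishes at 1%, or slightly higher if smear remains. Then I'll estimate variability from three independent cultures in the chosen buffer and size the screen from that, in batches small enough to keep heating and time in buffer identical.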